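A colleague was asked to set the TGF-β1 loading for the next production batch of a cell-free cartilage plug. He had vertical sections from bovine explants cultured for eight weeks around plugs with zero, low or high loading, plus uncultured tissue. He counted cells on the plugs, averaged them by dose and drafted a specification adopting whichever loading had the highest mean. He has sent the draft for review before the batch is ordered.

The specification should wait until the cartilage has been examined. Chondrocytes seem to leak from the articular surface as it breaks down in culture, and TGF-β1 may slow that breakdown. His rule could therefore select the dose that preserves cartilage worst.

He should reread the same slides blind, using uncultured tissue to recognize cutting damage. Beside each count belongs a grade for the entire surface: 0 when smooth, 1 when the lamina splendens has gone, 2 when moderately eroded and 3 when wholly lost. Matrix staining intensity cannot replace this. With one summary per explant, he should plot both measures against dose and present counts with and without matching for grade.

A dose that adds cells without adding erosion has the best case, allowing for proliferation. One that adds both may merely be releasing them. One with sparse cells and smooth cartilage remains a candidate. If the doses share hardly any grades, these slides cannot rank attraction.

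This association has not appeared consistently elsewhere, and matching is unproven, so he should test it across several animals before ordering.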